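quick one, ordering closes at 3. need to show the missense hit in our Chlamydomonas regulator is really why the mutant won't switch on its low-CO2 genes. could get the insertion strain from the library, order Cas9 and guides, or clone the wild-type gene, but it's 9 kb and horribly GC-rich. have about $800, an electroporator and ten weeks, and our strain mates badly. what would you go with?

Order Cas9 and guides, and correct the missense in your mutant. Restored induction shows that this change is the cause, with no crossing or 9 kb cloning.

Before 3, get Cas9 protein, two guides cutting as close to the mutation as possible (ideally within 10 bp), genotyping primers, and a roughly 90 nt single-stranded donor for each guide. Give the donors phosphorothioate ends, the wild-type codon, and silent changes that block recutting and add a restriction site, so you can distinguish edits from revertants or contaminants. That should roughly fit $800, but check the cart.

Treat walled cells with autolysin, heat shock at 40°C for 30 minutes, and electroporate the RNP and donor. If the mutant grows poorly at low CO2, recover overnight and select on minimal plates in air or lower CO2, alongside a no-donor control. Otherwise, co-deliver a borrowed resistance cassette and PCR-screen a few hundred colonies. Sequence two or three independent corrected lines and compare CAH1 and LCIA induction by qPCR against wild type and unedited siblings. Ten weeks allows about two attempts.

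If there's no usable guide or editing fails, transform with an existing BAC carrying the wild-type gene, which avoids the GC-rich PCR. I'd skip the insertion strain, since it tests whether the gene matters but doesn't test your allele.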